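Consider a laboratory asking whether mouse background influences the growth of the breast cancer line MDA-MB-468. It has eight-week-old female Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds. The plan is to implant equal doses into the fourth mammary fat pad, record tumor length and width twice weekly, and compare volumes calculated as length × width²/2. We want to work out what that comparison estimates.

Growth depends on host and surroundings, so at a given time, write mean log volume as baseline + H(strain) + S(site) + I(strain, site). Subtracting two strains at one site leaves ΔH + ΔI(site). This sum can vanish at either site while remaining large at the other, and extra mice cannot separate its terms. Therefore, randomize each strain to both flank and fat pad at matched doses. Test the interaction, ΔI(flank) − ΔI(fat pad), since masking cannot be assumed for this line. Exponentiate each site's contrast and confidence limits to obtain volume ratios. A null applies only where it was measured.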